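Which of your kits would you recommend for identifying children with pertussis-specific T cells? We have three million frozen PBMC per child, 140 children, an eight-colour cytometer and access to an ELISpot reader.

I don't sell kits, but I'd choose an activation-induced marker assay built from standard antibodies. Pertussis responses are small, and children given acellular vaccine often lean towards Th2, so an interferon gamma ELISpot kit alone would miss some responders.

A suitable eight-colour panel is viability dye with CD14/CD19 in one channel, then CD3, CD4, OX40, CD25, CD137, CD45RA and CCR7. Put the activation markers on your brightest dyes.

Expect roughly two million cells after thawing. Allow 800,000 each for peptide and matched DMSO wells, and use the remainder for a PHA control. Stimulate for 20 to 24 hours in medium with 5% human AB serum, using 1 µg/mL per peptide covering pertussis toxin, filamentous haemagglutinin, pertactin and fimbriae. These antigens won't distinguish vaccination from infection.

Pilot on recently boosted adults, then fix your gates and cutoff before thawing the children's cells. A reasonable start is OX40+ CD25+ CD4 cells at three times background, with at least 20 events and a net frequency beyond the variation between your pilot DMSO wells. Buy single reagent lots and include a reference donor in each batch.

If throughput matters more than phenotype, use interferon gamma and IL-5 ELISpot kits, such as Mabtech's, with duplicate wells of about 200,000 cells. If your reader detects fluorescence, FluoroSpot saves cells and can add IL-17A, which is useful after whole-cell vaccination.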